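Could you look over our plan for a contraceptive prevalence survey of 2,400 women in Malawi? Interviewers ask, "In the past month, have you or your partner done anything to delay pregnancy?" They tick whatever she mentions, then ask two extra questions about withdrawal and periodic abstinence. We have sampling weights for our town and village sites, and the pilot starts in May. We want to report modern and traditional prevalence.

Extend those extra questions to every unmentioned method, with a description, for every woman. Even implants and injectables go unreported, and naming them can double their count at some sites. Store volunteered and prompted answers separately, then calculate weighted gains two ways. Coding each woman by her most effective method, expect the larger gain in modern use. Counting every method, modern gains may still rival traditional ones. Findings differ between research groups, so test this in May, checking large jumps by interviewer and against insertion or injection dates.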